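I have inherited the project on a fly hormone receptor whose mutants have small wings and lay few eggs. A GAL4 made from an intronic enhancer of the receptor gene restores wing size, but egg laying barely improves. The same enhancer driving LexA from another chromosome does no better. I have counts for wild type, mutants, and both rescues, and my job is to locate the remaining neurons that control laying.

Before hunting for neurons, I should ask what these two failures share. Both genotypes carry an extra piece of the receptor locus. If that piece suppresses laying by itself, I could be supplying receptor to exactly the right cells and still get few eggs. Switching activator and chromosome never removed it, and normal wings only clear it for wings.

So my first crosses put each driver, without an effector, into receptor-normal females at the rescue copy number. I will score eggs and wings separately against matched driver-free females. If both drivers depress laying, the fragment is my suspect, and the weak rescues locate nothing.

Then I need a driver from another locus that overlaps these neurons, verified against an endogenous receptor reporter and harmless alone. I will repeat rescue and RNAi with the intronic fragment absent from every genotype. Restored laying, plus reduced laying after knockdown, would support action in that driver's cells.

I don't know how common this interference is. If the drivers alone lay normally, I will return to coverage, timing, dose, isoform, and background.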